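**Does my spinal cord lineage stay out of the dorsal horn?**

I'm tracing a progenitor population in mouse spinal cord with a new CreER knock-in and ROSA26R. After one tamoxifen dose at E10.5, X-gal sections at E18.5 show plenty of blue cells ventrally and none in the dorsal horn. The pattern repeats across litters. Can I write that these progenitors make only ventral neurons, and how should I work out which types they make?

Establish first that Cre recombined efficiently before the neurons in question were born. A pulse marks cells roughly 12 to 48 hours later, so yours could miss neurons that had already left the progenitor pool. Compare doses at E8.5, E9.5, E10.5 and E11.5, and inspect the progenitors soon afterward. If the knock-in retains a neomycin cassette, remove it, as it can weaken labeling.

This takes priority because ROSA26R can label very broadly, including most adult forebrain neurons when the driver is suitable. Still, a blue cell needs continued reporter expression as well as recombination. Some neurons in Fgf8-CreER and Fgf17-CreER lineages seem to go unstained even in late embryos, and nobody knows why. Experience differs among labs, and these qualitative forebrain observations may not apply to the cord. Since your word "only" rests on an absence, test it:

1. Breed the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Keep both crosses, because Tau shows neurons but cannot locate your progenitors.

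2. Compare them at E18.5 with identical tamoxifen treatment and cord levels. Look for labeled nuclei, since GFP-positive fibers may come from elsewhere. Dorsal neurons seen only with Tau suggest that ROSA26R missed them.

3. Follow Tau animals to about six weeks after birth and co-stain for subtype markers. Double-positive cells divided by reporter-positive cells gives the lineage's composition. Double-positive cells divided by marker-positive cells gives its labeled share of a subtype, which can be high for a rare type despite sparse staining. Your best-labeled subtypes set a rough lower bound on recombination efficiency.

4. Investigate surprising label with no-tamoxifen controls and in situ hybridization for Cre.

For now, report a ventral contribution and say that no dorsal contribution was detected with this driver, pulse and reporter. Do not adjust your counts for presumed missing cells.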